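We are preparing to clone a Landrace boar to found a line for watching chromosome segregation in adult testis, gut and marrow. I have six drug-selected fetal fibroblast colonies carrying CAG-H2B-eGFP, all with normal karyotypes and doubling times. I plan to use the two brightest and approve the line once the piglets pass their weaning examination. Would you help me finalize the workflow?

Your approval at weaning comes before the age when CAG-H2B-eGFP pigs can fall ill. Lameness, tremor and ataxia can emerge at three to five months and require euthanasia. Too much tagged histone is probably responsible, although that is not settled, so choosing the brightest colonies may add risk.

Set those colonies aside and make an ACTB knock-in, which gives healthy breeding pigs and clear chromosomes at roughly half the intensity.

First, assemble a circular donor with two homology arms of about 1 kb surrounding an encephalomyocarditis virus internal ribosome entry site and porcine H2B-eGFP. Leave out promoters, resistance genes, extra polyadenylation signals and any cleavable guide site.

Next, use Cas9 to insert it after the ACTB stop codon and before the native polyadenylation signal. Sort at about four days and raise individual colonies. Genotype from outside the arms, requiring two correct junctions and one wild-type allele, then choose for even nuclear labeling.

Finally, clone and outcross, expecting about half the piglets to be carriers. Compare GFP with DAPI in frozen sections of your three tissues. Approve the line only when both generations remain sound long after five months.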